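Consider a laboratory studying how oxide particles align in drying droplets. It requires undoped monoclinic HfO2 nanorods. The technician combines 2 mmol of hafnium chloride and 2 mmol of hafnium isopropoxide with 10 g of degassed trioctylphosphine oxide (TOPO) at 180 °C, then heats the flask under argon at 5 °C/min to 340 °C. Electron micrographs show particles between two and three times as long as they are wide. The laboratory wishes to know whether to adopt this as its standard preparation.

Elongated particles of this kind form when crystals grow preferentially along one axis. In TOPO, nucleation is thought to begin as the mixture passes from 200 to 340 °C, where such growth is favored. The mechanism is inferred, but at this scale a gradual ramp reproducibly gives monoclinic rods.

That outcome is a problem when the goal is tetragonal hafnia. In that case, the premixed solids must be dropped into TOPO already at 340–390 °C, which gives rounded tetragonal dots that are slightly smaller at the higher temperature.

This laboratory, however, requires monoclinic rods. The ramp supplies exactly that, and hot addition would remove the shape on which its alignment work depends. The technician should keep the program, hold at 340 °C for the standard two hours with the flask vented into a hood, cool to about 80 °C, and wash with acetone. Rods roughly 8 nm long and 3 nm wide are expected. Routine confirmation by powder diffraction and measurement of a few hundred particles completes the preparation.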